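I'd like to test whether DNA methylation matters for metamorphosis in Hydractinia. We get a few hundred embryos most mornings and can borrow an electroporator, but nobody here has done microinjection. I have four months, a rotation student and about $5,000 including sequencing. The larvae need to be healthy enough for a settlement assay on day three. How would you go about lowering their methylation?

I'd pilot the DNMT1 inhibitor GSK-3484862 by soaking, with shRNA electroporation as the backup. The drug can act on maternal enzyme during cleavage, which knockdown cannot, and it avoids the DNA adducts that make azacitidine and decitabine toxic. Those analogs can wreck development while barely lowering methylation. GSK-3484862 can demethylate sea anemone embryos strongly without visible harm, but responses to inhibitors vary even between related species, so first establish that it works in Hydractinia.

1. In the first two weeks, get control settlement reliable and find a tolerated dose. Try 0.3, 1, 5, 10 and 30 µM from fertilization with matched DMSO, ideally 0.1%, using 30 to 50 embryos per dish. Run zebularine alongside at 10, 25, 50 and 100 µM as a second candidate, though as another analog it may leave larvae too unhealthy to assay. Renew daily, watch for precipitate and score shape and swimming on day three.

2. By week six, measure methylation at the two highest healthy doses of each tolerated drug and in controls from three spawns. Use shallow EM-seq or bisulfite sequencing, about one to two million reads per pool, with a lambda conversion control. I'd aim for a relative drop of at least a third. A smaller, reproducible loss is worth testing with more spawns, though normal metamorphosis would then tell you little.

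3. If that fails, electroporate fertilized eggs before first cleavage with shRNAs against DNMT1 or UHRF1, following the published Hydractinia symbiolongicarpus protocol. Use two independent hairpins per gene and a scrambled control, and tune the pulse for survival. Measure methylation as well as transcript, since maternal protein may outlast your window. If the drug works, this becomes your independent confirmation.

4. In months three and four, test at least five spawns. Wash out the drug, induce day-three larvae with about 58 mM CsCl for three hours, and score metamorphosis blind at 24 and 48 hours. Include uninduced larvae, and freeze siblings for methylation.

5. Add a group treated only for the last few hours before induction to reveal acute drug effects, and another induced a day late to distinguish delay from lost competence.

Allow roughly $600 for drugs and consumables, $1,000 for shRNAs and $2,500 for sequencing, leaving $900 for repeats. Caesium bypasses natural cue sensing, so if treated larvae respond normally, also try a bacterial film before concluding that methylation is dispensable.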